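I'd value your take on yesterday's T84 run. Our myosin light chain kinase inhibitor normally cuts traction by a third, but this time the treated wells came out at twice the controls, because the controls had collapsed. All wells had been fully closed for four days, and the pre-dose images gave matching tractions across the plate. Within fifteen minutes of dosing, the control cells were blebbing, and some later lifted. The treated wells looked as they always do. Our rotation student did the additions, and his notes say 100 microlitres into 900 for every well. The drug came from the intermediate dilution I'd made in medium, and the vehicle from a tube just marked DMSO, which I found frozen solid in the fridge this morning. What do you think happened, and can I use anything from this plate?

I think your controls got neat DMSO, giving 10% in the well. Pure DMSO freezes at about 18 °C, so it goes solid in the fridge, whereas a matched dilution in medium would stay liquid. That concentration readily explains rapid blebbing, lost traction and lifting. With matching baselines and normal treated wells, there's no reason to think the inhibitor behaved differently.

Ask the student which tube he used and whether he diluted it first. The label made this an easy mistake, and he may have followed his instructions exactly. If he did dilute it, check the arithmetic and the diluent, and check that the fridge isn't freezing other tubes.

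The pre-dose data are usable. So is each treated well's change from its own baseline, provided the cell-free references are good, but only as supporting evidence, since it includes any effect of time, handling and solvent. Exclude all post-dose control readings, record why, and leave this plate out of your pooled drug versus vehicle comparison. Don't substitute another day's controls or reuse these after washout.

For the repeat, I'd do the following:

1. Make drug and vehicle intermediates side by side in medium, with identical DMSO content. For example, 1% in the intermediate gives 0.1% when you add 100 microlitres to 900.
2. Label both with contents, concentration and date, and keep neat DMSO out of the dosing rack.
3. Warm both to 37 °C and add them gently down the wall of the well.
4. Include a well given only medium, to separate handling from solvent effects, and check morphology at fifteen minutes.
5. If you want confirmation, give a spare well 100 microlitres from the thawed suspect tube. It should bleb just as yesterday's did. If properly diluted vehicle does too, replace the DMSO and medium.

Seed the replacement gels today if you can, since the T84s will need their four days after closing to match your earlier runs.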